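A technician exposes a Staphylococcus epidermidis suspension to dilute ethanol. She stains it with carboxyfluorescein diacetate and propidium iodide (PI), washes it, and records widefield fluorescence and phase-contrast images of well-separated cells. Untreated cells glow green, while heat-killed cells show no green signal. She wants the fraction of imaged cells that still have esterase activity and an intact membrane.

**1. When can a green, PI-negative bacterium be an empty, damaged cell?**

This can happen with SYTO 9, which binds the perimeter and resists displacement there by PI. Cells that have apparently lost their nucleic acids remain as green rings that widefield optics make look filled. Green then gives only an upper bound on survival, and red a lower bound on damage, provided extracellular PI staining is minor. Reports are inconsistent, so SYTO 9 users should inspect their own green cells at higher resolution.

**2. Does that concern apply to her experiment?**

It does not, because she used no SYTO 9. Her green signal comes from carboxyfluorescein, which esterases release inside the cell and an intact membrane retains. An emptied cell would not hold this soluble product, so she has no reason to search for rings.

**3. How should she calculate her result?**

She should count as usual, dividing green, PI-negative cells by all cells seen in phase contrast, and summarize across independent cultures. This is the esterase-active, membrane-intact fraction. Colony counts would be needed only to claim that the cells can also grow.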